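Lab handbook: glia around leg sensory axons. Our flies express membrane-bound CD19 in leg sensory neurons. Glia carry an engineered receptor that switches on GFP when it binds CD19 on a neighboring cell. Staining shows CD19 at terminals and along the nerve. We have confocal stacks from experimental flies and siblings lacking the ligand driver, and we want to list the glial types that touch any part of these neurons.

Contact activates synthetic Notch, with or without a synapse. In synaptic tracing, even terminal-enriched neurexin ligands can therefore label false partners, so targeting domains need testing against known non-partners. Reports differ between labs, so check this whenever you claim synapses. Here any touch counts, and the usual scoring applies.

1. Image both genotypes identically, because driverless siblings reveal background.
2. Identify glial types labeled above that background, since their signal depends on ligand.
3. Report them as contacting glia, including those along shafts, because those contacts answer your question.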